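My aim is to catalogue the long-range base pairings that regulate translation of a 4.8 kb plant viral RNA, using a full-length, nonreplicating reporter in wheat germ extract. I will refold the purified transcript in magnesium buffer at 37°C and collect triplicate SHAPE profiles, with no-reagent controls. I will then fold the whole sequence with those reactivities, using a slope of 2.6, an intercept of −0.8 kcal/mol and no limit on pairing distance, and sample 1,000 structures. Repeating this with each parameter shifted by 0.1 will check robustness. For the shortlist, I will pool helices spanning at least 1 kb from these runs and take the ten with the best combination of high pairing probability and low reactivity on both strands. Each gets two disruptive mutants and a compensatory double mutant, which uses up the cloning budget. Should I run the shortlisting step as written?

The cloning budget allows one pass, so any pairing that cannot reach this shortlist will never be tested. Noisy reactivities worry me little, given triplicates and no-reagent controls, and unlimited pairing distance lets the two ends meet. What could keep a functional pairing off the list even with perfect measurements? I am probing RNA refolded alone, whereas translation happens among ribosomes and factors. A contact that needs them, or exists in only a small fraction of molecules, may have thoroughly reactive strands in my tube. At a reactivity of 1, my parameters add about 1 kcal/mol against pairing a nucleotide, which over several bases could erase a short helix. Changing either parameter by 0.1 barely touches that cost, and a thousand samples all bear it. Selecting for low reactivity then penalises the same contact twice. The mutants can expose a false candidate, but will say nothing about one I never chose.

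Whether this RNA has such contacts is unknown, but the risk bears directly on my aim, so I would not run the step as written. I would add a fold using thermodynamics alone, again with no distance limit, and sort the long-range helices into shared, SHAPE-only and thermodynamics-only groups. As a reasonable but untested allocation, they would get four, three and three places, ranked by probability within each group. A reactive strand or a competing local partner would not cost any candidate its place.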